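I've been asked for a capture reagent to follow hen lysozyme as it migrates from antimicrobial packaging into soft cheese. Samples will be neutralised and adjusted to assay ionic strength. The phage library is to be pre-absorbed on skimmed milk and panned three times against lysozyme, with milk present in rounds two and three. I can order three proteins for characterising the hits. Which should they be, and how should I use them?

Acid and salt from the cheese are the obvious threats to binding, but sample adjustment takes care of them. Less obvious is the assumption that whatever went into the blocker needs no further testing. If something in there is built like the target, clones that bind both may slip past the absorption. It might be shielded in the mixture, or adopt another conformation on a surface; the cause isn't established.

Searching by fold gives me α-lactalbumin. It's acidic where lysozyme is basic, so I could easily dismiss it, yet binders selected in milk can have the same affinity for both. Residual whey in the cheese could then compete for my reagent or be read as migrated lysozyme.

I'll order bovine α-lactalbumin first, and write down whether it's calcium-depleted. Serum albumin will test stickiness, and cytochrome c will test charge. During panning I'll put milk-only wells beside the lysozyme wells in each phage ELISA, since a strong signal there may mean cross-reactivity. Hits and parent scaffold get a twofold series, about 0.08 to 10 µM, against lysozyme and α-lactalbumin, and 10 µM against the others. With orientation and fitting held constant, Kd(α-lactalbumin)/Kd(lysozyme) will decide which hit goes forward.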